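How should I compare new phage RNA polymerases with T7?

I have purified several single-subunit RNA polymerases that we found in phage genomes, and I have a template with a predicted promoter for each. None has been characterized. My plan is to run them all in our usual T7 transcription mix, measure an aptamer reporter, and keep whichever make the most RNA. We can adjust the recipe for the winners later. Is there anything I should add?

Best answer: Add a pH 6.5 reaction for every enzyme before you pick winners. Some T7 relatives peak sharply there, and ordinary T7 mix at pH 7.5–8.0 can understate their output roughly two- to sixfold. Even pH 7.0 can miss most of the gain. Later optimization cannot help an enzyme you have already discarded.

Run the candidates and T7 at 37 °C in 40 mM MES at pH 6.5 and 40 mM HEPES at pH 7.5. Add 6.0 and 8.0 if you have room. Tris buffers poorly below 7, so avoid simply acidifying your mix. Check pH at reaction temperature with NTPs and magnesium present.

Because the aptamer also responds to pH, dilute all finished reactions into the same neutral dye buffer. Subtract blanks, then divide each candidate's best signal by T7's best. Titrate weak but active enzymes from pH 6 to 9 in half-unit steps, and confirm the leaders by purified RNA mass and a denaturing gel.

Evidence for acidic optima is thin and their frequency is unknown, but the paired reactions will show whether your enzymes benefit.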